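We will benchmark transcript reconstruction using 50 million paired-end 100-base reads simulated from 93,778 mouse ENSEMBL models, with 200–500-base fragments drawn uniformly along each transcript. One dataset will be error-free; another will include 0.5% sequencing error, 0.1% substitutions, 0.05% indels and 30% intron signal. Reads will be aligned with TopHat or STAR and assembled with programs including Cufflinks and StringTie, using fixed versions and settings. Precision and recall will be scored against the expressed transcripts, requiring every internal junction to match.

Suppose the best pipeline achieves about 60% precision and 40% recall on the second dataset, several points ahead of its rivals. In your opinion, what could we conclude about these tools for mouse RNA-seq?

If the winning pipeline later disappointed on real mouse libraries, the cause would probably be something that both simulated datasets share. Comparing them tests the effects of errors, variants and intronic reads, and fixed settings ensure reproducibility, but neither tests the assumption that fragments fall uniformly along transcripts.

Real coverage often varies several-fold within a transcript because of priming preferences, GC-dependent amplification and degradation combined with poly(A) selection. This matters because 200–500-base fragments rarely connect distant alternative exons, so assemblers use coverage to decide which belong together. StringTie uses flow through a splice graph, while Cufflinks uses coverage to weight a parsimonious set of paths. Uniform sampling gives them unusually clean evidence. Real troughs can split transcripts or remove a junction, and one missing junction fails the whole transcript. Because the algorithms depend on coverage differently, their losses could readily differ by the several points separating them.

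Recall also depends on how many simulated transcripts are too weakly expressed to have every junction covered. That could account for a substantial share of the misses, so recall should be reported by depth, although all pipelines face the same limitation.

The supported conclusion is that full-length reconstruction is unreliable even with idealised coverage. The 60% precision and 40% recall are probably optimistic for real libraries of similar depth and complexity, and the lead establishes a winner only for this simulation. Recommending one pipeline for mouse RNA-seq requires repeating the comparison with empirical coverage biases or sequenced mixtures of known isoforms.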